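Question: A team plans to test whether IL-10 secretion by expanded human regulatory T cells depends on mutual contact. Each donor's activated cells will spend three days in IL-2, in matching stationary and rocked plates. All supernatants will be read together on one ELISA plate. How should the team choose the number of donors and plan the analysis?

Model answer: Variation between assay runs can be set aside, because all samples share one ELISA plate. More important, motion is standing in for loss of contact. When a proxy also alters cell state, it introduces a bias that replication cannot remove. If rocking reduces activation, and IL-10 falls with it, extra donors will only give a more precise overestimate of contact's direct role.

Activated primary CD4+ cells can show reduced CD25 and ICAM-1 under gentle agitation despite supplemental IL-2, perhaps through lost signals within clusters. Laboratories' findings conflict, and the effect needs checking in regulatory cells.

The team should first run a pilot, staining both markers at the split, 48 hours and harvest, and checking clustering and viability. For each donor, they should calculate log2(rocked / stationary) for marker intensities and IL-10. With no established effect size, the pilot's means and spreads must set donor numbers. The analysis plan should state that, if the markers fall, any IL-10 difference will be assigned to agitation, contact and activation jointly.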